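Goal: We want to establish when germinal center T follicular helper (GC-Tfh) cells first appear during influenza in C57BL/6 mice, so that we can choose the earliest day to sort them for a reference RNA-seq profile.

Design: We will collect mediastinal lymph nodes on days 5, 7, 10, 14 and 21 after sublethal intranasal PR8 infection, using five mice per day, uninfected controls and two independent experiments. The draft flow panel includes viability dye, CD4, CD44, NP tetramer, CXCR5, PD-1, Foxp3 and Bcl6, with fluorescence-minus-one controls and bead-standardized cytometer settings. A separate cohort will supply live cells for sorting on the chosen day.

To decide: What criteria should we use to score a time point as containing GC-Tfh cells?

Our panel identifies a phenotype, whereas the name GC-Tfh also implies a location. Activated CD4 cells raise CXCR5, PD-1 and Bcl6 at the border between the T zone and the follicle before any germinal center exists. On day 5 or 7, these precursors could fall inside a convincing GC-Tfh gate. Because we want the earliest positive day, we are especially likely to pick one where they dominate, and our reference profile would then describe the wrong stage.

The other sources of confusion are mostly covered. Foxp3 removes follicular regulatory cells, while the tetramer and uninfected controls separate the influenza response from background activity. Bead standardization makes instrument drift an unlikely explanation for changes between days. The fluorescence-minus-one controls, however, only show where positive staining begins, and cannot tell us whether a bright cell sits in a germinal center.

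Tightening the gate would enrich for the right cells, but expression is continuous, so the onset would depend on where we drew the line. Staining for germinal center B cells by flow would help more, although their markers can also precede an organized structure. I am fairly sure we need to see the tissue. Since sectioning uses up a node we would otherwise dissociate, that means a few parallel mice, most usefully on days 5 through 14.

Would seeing a germinal center show that the cells in our gate have matured? A few small centers could coexist with a gate still full of precursors, so we need a measure on those cells too. Bcl6 drives this differentiation, which makes its amount more promising than its mere presence. If the cells brightest for CXCR5 and PD-1 have no more of it than intermediate cells in the same mouse, we risk sorting too early.

We should therefore hold the high and intermediate gates constant within live, CD44-high, tetramer-positive, Foxp3-negative CD4 cells and compare their mean Bcl6 fluorescence. We score a day as positive only when the high gate clearly exceeds the intermediate one and sections contain IgD-negative clusters of Bcl6-positive B cells. Results on early Bcl6 levels are mixed between labs, so we should check that this gap actually widens as germinal centers develop in our time course. We then sort on the earliest day when most mice meet both criteria in both experiments.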